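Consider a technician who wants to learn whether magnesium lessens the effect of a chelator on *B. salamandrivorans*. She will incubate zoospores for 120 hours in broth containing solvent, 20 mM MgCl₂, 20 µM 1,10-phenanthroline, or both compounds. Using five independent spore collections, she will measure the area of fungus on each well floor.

1. What will the 120-hour measurement tell her?

It will show no detectable rescue during exposure. That leaves her question open, because cultures that had magnesium partly recover once moved to plain medium and outgrow those given chelator alone.

2. What should she do next?

She should change every well to plain medium in the same way, including wells without growth, and image to confirm that spores remain. Four days later, she should image with the original settings and verify that new area is developing sporangia. At each time, she compares combined with chelator-only wells, accounting for collection and correcting for multiple comparisons.

3. How should chelator dose shape her conclusion?

She should include 4 and 100 µM from the outset, since the benefit depends on dose and is known from just one strain. She can expect recovery without help at 4 µM and none at 100 µM. Equal regrowth means trying more chelator, while no regrowth means trying less. If magnesium wells move ahead only after the change, she should report improved recovery and keep the second reading in her assay.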